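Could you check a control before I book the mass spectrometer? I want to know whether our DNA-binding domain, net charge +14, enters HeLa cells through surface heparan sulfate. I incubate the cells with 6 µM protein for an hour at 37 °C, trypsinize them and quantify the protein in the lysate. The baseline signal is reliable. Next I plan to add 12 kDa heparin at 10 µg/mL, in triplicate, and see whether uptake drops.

Replace the single dose with a series, because 10 µg/mL could raise uptake severalfold even if entry depends on heparan sulfate. Your design assumes that only free protein enters. When protein outnumbers the binding sites on long heparin chains, the two can form large aggregates that cells appear to endocytose efficiently.

1. Calculate R, the molar ratio of protein to chains. Dividing 10 µg/mL by 12 kDa gives 0.83 µM chains, so R is about 7.

2. Find n, the number of proteins bound per chain. Use calorimetry, or divide the chain's charge magnitude, about 55, by 14 for a rough value of 4. Your protein is therefore in excess.

3. Test 0, 2, 5, 10, 20, 60 and 120 µg/mL before fixing replicate numbers. R equals n near 18 µg/mL, and a competition control should start at R of n/3 or lower, meaning at least 54 µg/mL. The ratio alone cannot predict direction. Results differ between labs, and low doses can also inhibit uptake of a cationic peptide.

4. Run dynamic light scattering on protein alone and on low-dose and high-dose mixtures, looking for micrometre-sized particles. Do not spin or filter the mixtures before dosing.

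5. Repeat any enhancing dose at 4 °C, against protein alone at 4 °C, since cooling itself lowers uptake. Expect inhibition, because endocytosis stops and direct translocation appears to need membrane-anchored heparan sulfate.

6. Try a fragment of about 20 sugar residues. If it does not aggregate the protein, it should give no boost.

Attribute a rise to aggregate endocytosis if it coincides with particles, reverses in the cold and disappears with short chains. These checks matter because the mechanism is inferred from limited evidence. Trypsin will not remove such a rise, and your lysates include endosomes, so it would not show better cytosolic delivery. Confirm heparan sulfate dependence with heparinases or deficient cells.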